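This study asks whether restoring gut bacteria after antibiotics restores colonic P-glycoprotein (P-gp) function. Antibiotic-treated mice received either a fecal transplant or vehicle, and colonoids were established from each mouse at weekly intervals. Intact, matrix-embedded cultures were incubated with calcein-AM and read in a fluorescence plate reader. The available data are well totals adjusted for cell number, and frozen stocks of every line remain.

The arms differ in microbial exposure, which can strongly induce dye-activating carboxylesterases alongside P-gp. Signal may thus climb as pumping recovers. Well totals also include the enclosed lumens that receive exported substrate. We will accordingly infer neither increased nor decreased efflux from them.

The primary endpoint will be tariquidar-sensitive rhodamine 123 transport across intact monolayers, with mouse as the unit. We will calculate basolateral-to-apical over apical-to-basolateral permeability, with and without inhibitor. Because persistence of esterase induction in culture is uncertain, we will also measure calcein-AM cleavage in protein-matched lysates.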